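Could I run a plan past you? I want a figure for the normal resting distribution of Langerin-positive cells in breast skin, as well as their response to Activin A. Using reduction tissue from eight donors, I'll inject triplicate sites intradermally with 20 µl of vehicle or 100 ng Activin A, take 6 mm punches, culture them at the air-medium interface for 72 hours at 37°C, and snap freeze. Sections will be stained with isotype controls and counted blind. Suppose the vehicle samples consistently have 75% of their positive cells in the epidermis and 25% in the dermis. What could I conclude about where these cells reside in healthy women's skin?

Let's imagine that our 75:25 figure turns out to be wrong, although the isotypes were clean and all eight donors agreed. We would look for something that happened to every sample. Here, each one was injected, cut out and cultured for three days before we saw where its cells were.

That matters because Langerhans cells respond to injury by leaving. Excision and needle trauma release signals such as IL-1 and TNF, and the cells loosen their attachments to keratinocytes, cross the basement membrane and travel through the dermis and its lymphatics. Some exit into the medium. Skin explant culture is in fact a standard way to collect migrating Langerhans cells, and 72 hours is ample time. We therefore lose epidermal cells, catch others in transit and lose some from the denominator altogether. Vehicle controls cannot expose this because they undergo it too.

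Could the dermal quarter be real residents? Healthy dermis does contain some Langerin-positive cells, including a dendritic cell subset, but they are sparse relative to the epidermal network. And the distortion needn't be large. If we started, for illustration, with 95 epidermal and 5 dermal cells, moving just 20 would produce our entire result. Migration on that scale is quite plausible here.

So we can conclude only that 75% of the remaining positive cells are epidermal in vehicle-injected explants after 72 hours. That probably overstates the resting dermal share substantially, and we can't back-calculate the true value. For the resting figure, let's snap freeze uninjected punches from each donor as soon as possible after excision, and report counts per millimetre of epidermis and per dermal area, describing them as breast reduction skin. The cultured vehicle samples remain the right comparison for Activin A, and the fresh punches will help us tell whether it adds cells or alters their departure.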